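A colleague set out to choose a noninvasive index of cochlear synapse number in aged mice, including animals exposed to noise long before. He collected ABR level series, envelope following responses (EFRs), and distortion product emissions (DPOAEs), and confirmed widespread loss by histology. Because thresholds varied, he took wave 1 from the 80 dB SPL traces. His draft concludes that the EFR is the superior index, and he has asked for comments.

The ABR enters this comparison only at 80 dB SPL, which puts it at a disadvantage. Guarding against outer hair cell effects sounds prudent, but when loss is widespread, wave 1 predicts counts more accurately at 60, even among ears with unequal thresholds. The gain is around half a synapse per inner hair cell, enough to draw about level with the best EFR. Louder tones may blur the local signal by exciting distant regions, although the cause remains open.

I recommend these revisions before he ranks the methods.

First, and above all, he should remeasure wave 1 in the 60 dB traces, keeping 70 and 80 as separate predictors. He must confirm that peaks are readable in the worst ears. In future sessions, faint peaks call for more averages before more intensity. A growth slope is no substitute for the right level.

Second, he should model frequency-matched counts as b0 + b1 × amplitude + b2 × DPOAE, entering either emission threshold or emission level at L2 = 40 dB SPL. The final term hardly matters for wave 1 but belongs in every EFR model.

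Third, the EFR deserves its strongest form too. That means a 70 dB SPL stimulus, rectangularly modulated at 1000 Hz with full depth and a 25% duty cycle. Its score is 20 log10 of the amplitude sum over the first five multiples of the modulation rate, with no noise-floor normalization. Merging it with the 60 dB ABR will probably yield little.

Fourth, he should report root-mean-square errors from repeated ten-fold cross-validation, with animals kept intact and level selection confined to training folds. Intercept-only and DPOAE-only models set the bar to clear. Residuals should be examined across thresholds, frequencies, and exposure histories.

The preference for 60 has support from just one strain and two frequencies, so his reanalysis should decide the wording. His conclusion should not extend to humans or recent focal lesions, and he should not equate lower error with greater synaptic specificity.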